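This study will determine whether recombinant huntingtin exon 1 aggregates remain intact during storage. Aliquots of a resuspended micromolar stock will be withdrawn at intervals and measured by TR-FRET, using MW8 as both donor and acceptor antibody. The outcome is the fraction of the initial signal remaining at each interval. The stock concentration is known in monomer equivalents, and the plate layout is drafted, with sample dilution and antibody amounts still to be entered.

MW8 serves here on both sides of an unwashed assay, which detects these aggregates only above roughly 40 nM monomer equivalents and spans about two log units. Diluting to low nanomolar levels to avoid antigen excess would probably give blank readings, since picomolar sensitivity belongs to the washed electrochemiluminescence format. We will therefore start near 500 nM final, with 1 ng MW8-terbium and 10 ng MW8-d2 per 6 µl of well volume. Because these limits rest on little evidence, a twofold titration will first confirm that signal is proportional to concentration there.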